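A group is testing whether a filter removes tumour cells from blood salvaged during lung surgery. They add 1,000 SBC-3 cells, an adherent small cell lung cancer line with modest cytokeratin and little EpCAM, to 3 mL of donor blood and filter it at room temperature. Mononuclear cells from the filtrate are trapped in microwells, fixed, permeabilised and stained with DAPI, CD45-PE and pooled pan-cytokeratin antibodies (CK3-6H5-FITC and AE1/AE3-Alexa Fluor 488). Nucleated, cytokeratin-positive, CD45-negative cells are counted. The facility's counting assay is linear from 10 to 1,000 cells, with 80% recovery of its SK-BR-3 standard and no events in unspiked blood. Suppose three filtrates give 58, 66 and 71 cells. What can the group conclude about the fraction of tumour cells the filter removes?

The three counts average 65 cells from 1,000 added. Correcting for 80% recovery would give about 81 cells in the filtrate and roughly 92% removal. That calculation assumes SBC-3 cells travel through the assay as successfully as SK-BR-3 cells do.

After spiking, some cells may clump or stick to tubes, although brief handling at room temperature should limit active attachment. The rest meet the filter, where they are retained or pass through. Only loss at that step is the removal the group wants to measure.

Cells that pass must then be collected with the mononuclear fraction. A different line can differ in density and fragility, so it may pellet with the red cells or break up. Those remaining must settle into microwells and stay through washing, which depends partly on size. Low EpCAM is irrelevant here, because nothing captures or identifies cells by it.

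Finally, a trapped cell must be bright enough to count. SK-BR-3 is strongly cytokeratin-positive, whereas SBC-3 has only modest amounts. Pooling antibodies helps, but does not ensure that dim cells cross the threshold. Any that fall short would be nucleated, CD45-negative and uncounted, and so be credited to the filter.

False positives are an unlikely explanation for the counts, given the clean unspiked blood. The counts also lie within the linear range, and their spread is consistent with counting noise. However, neither linearity nor agreement between replicates would reveal a constant proportional loss. If SBC-3 recovery were 20%, the same counts would mean about 68% removal, and at 10% they would mean only 35%.

The group can conclude that the filter lets tumour cells through, at least about 6 to 7% of the nominal input, so removal is at most roughly 93 to 94%. I am confident that these data do not establish the actual fraction, although the size of any bias is unknown. They should split SBC-3-spiked blood into filtered and unfiltered portions, process both identically, and calculate removal as one minus the ratio of their counts.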